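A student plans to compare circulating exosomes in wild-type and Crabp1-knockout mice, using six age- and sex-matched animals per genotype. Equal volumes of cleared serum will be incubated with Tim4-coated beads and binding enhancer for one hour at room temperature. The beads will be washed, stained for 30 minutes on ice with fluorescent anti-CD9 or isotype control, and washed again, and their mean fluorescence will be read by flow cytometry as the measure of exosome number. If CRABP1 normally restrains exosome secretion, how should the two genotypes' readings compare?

I start with a vesicle in the mouse's blood. If CRABP1 restrains secretion, losing it should release more vesicles and, with similar clearance, raise their circulating concentration. I then need to ask whether that difference survives the trip to the cytometer.

While the blood clots, my vesicle is joined by others from activated platelets, which also display phosphatidylserine and CD9. That background can be substantial. With matched bleeding and clotting times, though, it should be similar in both genotypes and shrink the fold difference without reversing it. Hiding the effect would take a small secretion increase against an overwhelming background, and nothing here suggests a platelet defect that would push the other way.

Next, the vesicle spends an hour meeting Tim4, which binds its phosphatidylserine in a calcium-dependent manner. Serum and the binding enhancer support that interaction, and the vesicle should stay attached through washing and staining on ice provided the buffers retain calcium. The cells are gone by then, so these waits cannot prompt further secretion.

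Could it find the beads already full, or carry an unusual amount of CD9? Erasing the difference would require both genotypes to approach saturation, or CD9 per vesicle to fall enough to offset the extra vesicles. I see no particular reason for the latter, and a short dilution series of pooled serum will identify a volume that avoids the former. Within that range, more vesicles should mean brighter beads.

I therefore expect higher isotype-subtracted mean CD9 fluorescence in the Crabp1-knockout samples than in wild type. I would report this as a relative increase in CD9-positive, phosphatidylserine-bearing serum vesicles, consistent with increased exosome secretion, bearing in mind that the fold change may understate the effect on the secreting cells.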